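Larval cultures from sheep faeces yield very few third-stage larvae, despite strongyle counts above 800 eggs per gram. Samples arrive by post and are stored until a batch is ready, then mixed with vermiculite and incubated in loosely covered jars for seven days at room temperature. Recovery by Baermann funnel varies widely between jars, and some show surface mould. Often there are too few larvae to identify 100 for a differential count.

Storage is the likeliest culprit. Refrigeration for more than a few days reduces hatching, especially of Haemonchus, and long spells sealed in bags also kill eggs, even though they still look countable. Ask for samples to be posted early in the week, and culture them on arrival without chilling.

Next comes incubation, since seven days at room temperature is often too short. Use 25 to 27°C for seven to ten days, or allow 14 days at around 20°C.

The mould and variation between jars suggest uneven moisture and aeration. Break up 20 to 30 g of faeces and add vermiculite and water until damp and crumbly, with no free liquid. Fill jars loosely, then stir and check moisture every day or two, which also discourages mould. Baermann a thin layer overnight in lukewarm water, including rinsings from the jar walls, where many larvae gather.

To tell these apart, split one fresh sample into replicate jars: immediate culture at 26°C, immediate culture at room temperature, and usual storage followed by 26°C. Twenty grams at 800 eggs per gram should give thousands of larvae. If all do poorly, suspect recovery and try flooding the jar and inverting it in a Petri dish. Where you still have fewer than 100, report the number identified and treat the percentages as approximate.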